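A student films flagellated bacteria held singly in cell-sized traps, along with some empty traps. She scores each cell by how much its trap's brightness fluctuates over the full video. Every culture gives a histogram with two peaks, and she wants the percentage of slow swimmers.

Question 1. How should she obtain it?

Follow each cell through time before classifying it. In sliding 5-second windows, divide its intensity standard deviation by an empty trap's. If the pooled values form two peaks, put a threshold between them and count cells that almost always stay below it.

Question 2. Why might her original low peak overcount?

Confined swimmers can alternate between vigorous and sluggish motion. Those filmed mostly while sluggish join that peak in every replicate.

Question 3. What should she report?

She should give the persistently slow, switching and persistently fast fractions, the recording length and, separately, the share of time spent slow.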